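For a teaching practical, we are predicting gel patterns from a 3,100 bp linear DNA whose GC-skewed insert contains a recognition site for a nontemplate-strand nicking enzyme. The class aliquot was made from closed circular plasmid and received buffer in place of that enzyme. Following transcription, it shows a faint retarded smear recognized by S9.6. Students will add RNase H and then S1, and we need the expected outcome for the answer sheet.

Derive the answer from the displaced strand's attachments. A nontemplate nick would free one end, allowing it to fold away and leave the template open to S1 after RNA removal. This aliquot never received the nicking enzyme, so the strand remains tethered at both ends.

It follows that degrading the RNA lets the DNA strands rejoin, leaving S1 essentially nothing to attack. Proceed with the usual order of digestion, alongside mock-treated and untranscribed samples. The expected answer is loss of the smear and a 3,100 bp band with little breakage.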